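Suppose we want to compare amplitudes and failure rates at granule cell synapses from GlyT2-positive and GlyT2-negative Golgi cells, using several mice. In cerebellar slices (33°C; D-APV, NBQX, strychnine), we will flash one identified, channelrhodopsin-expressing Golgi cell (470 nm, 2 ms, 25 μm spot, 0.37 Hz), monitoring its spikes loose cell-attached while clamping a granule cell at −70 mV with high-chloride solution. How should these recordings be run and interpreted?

Flashes arrive every 2.7 seconds, whereas a fast IPSC decays over roughly tens of milliseconds and short-term depression should largely recover between trials. A hundred trials take about 4.5 minutes. With chloride reversing near 0 mV, a conductance of roughly 0.3 to 1 nS gives 20 to 70 pA inward, well above a granule cell's few picoamperes of noise. The blockers leave GABA-A transmission intact while removing fast glutamatergic relays and glycinergic currents.

Gap junctions could recruit a neighbouring Golgi cell and mimic an unreliable connection. However, they strongly filter brief spikes, leaving a spikelet of roughly a millivolt, followed by a longer hyperpolarization. A neighbour typically needs several to ten millivolts to fire, so only one already near threshold would respond. Such events should be occasional, late and jittery, unlike direct IPSCs arriving roughly 1 to 2 ms after the recorded spike. They are unlikely to dominate the comparison.

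Light could also excite another expressing cell's processes, although a 25 μm spot at just sufficient intensity strongly favours the targeted soma. At threshold intensity, IPSCs should disappear on trials without a recorded spike. Spontaneous IPSCs are another small contaminant: at roughly 1 to 5 per second, they would enter a 3 ms window on only about 0.3 to 1.5% of trials.

The design should therefore work as planned. Set the light to evoke one spike, align trials to that spike, and accept connections with short, consistent latencies. Count a failure only when a confirmed spike produces no IPSC, excluding trials with extra or closely preceding spontaneous spikes. Report failure rate and amplitude both with and without failures, keep series resistance comparable, and confirm block with gabazine. Differences between GlyT2-positive and GlyT2-negative pairs can then be read as differences in unitary GABAergic transmission, although failures alone cannot separate release probability from the number of release sites.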